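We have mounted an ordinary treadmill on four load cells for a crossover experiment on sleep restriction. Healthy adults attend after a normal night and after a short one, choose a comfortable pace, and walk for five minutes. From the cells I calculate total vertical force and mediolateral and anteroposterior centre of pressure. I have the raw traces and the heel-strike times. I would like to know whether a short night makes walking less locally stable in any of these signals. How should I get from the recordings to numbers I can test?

Calculate a short-term divergence exponent for each signal, and take most care over the stretch of curve that you fit. It is natural to use the first step or stride for everything. However, vertical force tends to stop diverging rapidly by 0.5–0.75 stride, mediolateral centre of pressure continues to around 1.5–2 strides, and anteroposterior continues beyond that. One interval would give you a mixture of complete rises, partial rises and plateau. Estimating the bend from each waveform's period will not rescue it, as that can be about twofold too early, and fourfold or more for anteroposterior motion.

1. Cut every unfiltered recording to the same stride count, say 150, and interpolate with splines to 200 samples per stride.
2. Find the first mutual information minimum for each signal and use it as that signal's embedding delay. Confirm the dimension by false nearest neighbours, expecting about five.
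3. Give each embedded point its nearest partner from a different cycle. Track the pairs and average their natural log distances to get y(t), with t in strides.
4. Keep tracking until the curve is level. Be most generous with the anteroposterior signal, for which no firm duration is known.
5. Set R = max(y) − y(0). Fit a straight line from the first crossing of y(0) + 0.1R to the first crossing of y(0) + 0.9R. Its gradient is your exponent.
6. View the lines on top of the curves to verify that they capture the early steep section. Do not use this rule where a lengthy, shallow ascent makes up most of R. Shift the percentages and tracking duration a little and see whether your conclusion holds.
7. Compare the two nights within participants, testing speed as a covariate. Tired people may choose another pace, which could hide a sleep effect, particularly in the vertical and anteroposterior exponents.

The durations I quoted are visual estimates from a narrow evidence base, so trust your rig's plots if they differ. The percentage rule has not been shown to be more repeatable than a fixed interval, either. Supply ordinary step or stride fits too if you compare your numbers with other laboratories' values.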